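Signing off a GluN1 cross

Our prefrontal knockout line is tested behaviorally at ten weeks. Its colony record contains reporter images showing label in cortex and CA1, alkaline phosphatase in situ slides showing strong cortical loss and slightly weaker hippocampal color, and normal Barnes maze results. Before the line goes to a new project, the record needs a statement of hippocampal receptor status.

1. Enter "possible substantial mosaic deletion." Nonlinear staining and normal behavior can hide absent NMDA currents in roughly half the cells.
2. Patch CA1 neurons from several ten-week-old mutants and floxed controls near −77 mV. Use magnesium-free solution, 15 µM glycine and GABA blockers to expose NMDA events.
3. Add 20 µM NBQX to remove AMPA events. Previously active cells that fall silent are negative. Positives, which should include essentially all controls, keep slow events that 50 µM D-AP5 abolishes.
4. Log the negative fraction, interval and animal count, because averaged currents conceal mosaicism.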